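Barriers can make something present seem missing.

Lipid transfer between cells can go undetected across a fine-pored insert, although unfiltered donor medium delivers it. The pores possibly hold back large carriers, wrongly suggesting that cells must touch.

Coarse cellulose can yield too little glucose after the customary hour in acid, probably because acid enters its packed particles slowly. Milling and longer soaking improve recovery. Both readings depend on passage through an obstacle.

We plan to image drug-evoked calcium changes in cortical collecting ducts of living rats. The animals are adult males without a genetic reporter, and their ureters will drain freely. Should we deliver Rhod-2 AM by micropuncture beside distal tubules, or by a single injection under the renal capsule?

Both routes send a probe into intact tissue, where sheltered targets tend to be underreported.

| Case | Traveller | Suspected obstacle | False reading |
|---|---|---|---|
| Insert | Lipid | Membrane | No transfer |
| Cellulose | Acid | Packing | Less glucose |
| Kidney | Dye | Surrounding tissue | No response |

In mice, subcapsular dye loads proximal tubules but barely labels ducts, even with export inhibited, probably because access is poor. Suspect the same in rats.

Choose micropuncture, piloting about 10 µM dye with 30 minutes for activation. To settle the suspicion, compare duct cytoplasm after each route with uninjected tissue. Loaded mouse ducts can also flash spontaneously to about threefold resting fluorescence, so give your rats baselines as long as the drug window, and include vehicle controls.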